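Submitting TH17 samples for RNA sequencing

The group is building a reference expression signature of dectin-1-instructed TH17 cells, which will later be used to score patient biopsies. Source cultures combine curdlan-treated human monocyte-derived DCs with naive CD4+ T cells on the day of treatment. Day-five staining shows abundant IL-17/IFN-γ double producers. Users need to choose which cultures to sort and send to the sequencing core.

1. Compare same-day with 48 h DC priming in each donor before submitting anything. TGF-β activation lags many hours behind curdlan exposure, so T cells introduced early can acquire the opposite phenotype, skewing every later biopsy score.
2. Supplement some same-day co-cultures with active TGF-β1 at 20 ng/ml to test whether its absence explains the IFN-γ.
3. Divide double producers by total IL-17+ cells, since IL-17 alone can hide the switch.
4. If both interventions reduce that value, build the reference from long-primed cultures. Label it with the priming interval, on which it depends.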